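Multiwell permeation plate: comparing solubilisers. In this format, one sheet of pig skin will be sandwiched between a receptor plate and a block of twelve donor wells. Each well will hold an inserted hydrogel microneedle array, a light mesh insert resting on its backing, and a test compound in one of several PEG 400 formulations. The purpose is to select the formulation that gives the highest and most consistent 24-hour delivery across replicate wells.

Zeros among good replicates can arise when lightly weighted arrays end up unswollen and outside the skin, where PEG 400 delivers very little. My own view is that the needles escape before they have swollen. This happens in Franz cells, so check the plate before ranking formulations.

1. Insert arrays identically, assigning several wells to mesh inserts and several to clamped grids, so that the restraints are compared fairly.
2. For grid wells, add a 0.5 mm steel spacer ring to permit swelling, then a rigid, open steel grid to admit liquid. Adapt the Franz dimensions (28 mm across, 0.5 mm thick, about 60 mm² open) to the wells, and confirm the fit.
3. Clamp the grids between donor block and skin before dosing, so that they cannot lift.
4. After every run, check that the needles are embedded. Swelling proves little in water-based formulations, and a loose array's zero must not lower a formulation's rank.
5. Continue with the inserts if none of their arrays comes loose. Otherwise, fit grids throughout if they hold better.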